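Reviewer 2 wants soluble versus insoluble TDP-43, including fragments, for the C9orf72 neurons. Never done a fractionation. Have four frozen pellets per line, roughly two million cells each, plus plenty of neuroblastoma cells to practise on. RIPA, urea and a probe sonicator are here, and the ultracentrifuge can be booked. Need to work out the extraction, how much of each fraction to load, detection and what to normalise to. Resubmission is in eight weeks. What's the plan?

Use sequential RIPA and urea extraction. Spend two weeks practising on pellets of two million neuroblastoma cells, with and without 0.5 mM arsenite for an hour as an insolubility control. Run three neuronal pellets per line in weeks three to five, keeping the fourth for repeats.

- Lyse each pellet in 150 µl cold RIPA with protease and phosphatase inhibitors. Sonicate briefly and identically on ice, and save 10% as input.
- Spin at 100,000 g for 30 minutes at 4°C and keep the supernatant as the soluble fraction.
- Resuspend in RIPA, sonicate and spin again to remove carryover. Mark the tube, since the pellet may be invisible.
- Dissolve in 40 µl fresh 7 M urea, 2 M thiourea, 4% CHAPS and 30 mM Tris, pH 8.5, at room temperature. Using 8 M urea with 2% SDS also works. Never boil urea samples.
- Load 10 to 15 µg soluble protein and about five times as many cell equivalents of insoluble material on a 12% gel.
- Probe with a C-terminal TDP-43 antibody, taking short and long exposures for fragments. GAPDH should stay soluble.
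- For the soluble 35 kDa fragment, also try Abcam ab57105 at 1:1,000 with fluorescent detection. The common Proteintech 10782-2-AP can show full-length yet miss this fragment at basal levels. This varies between labs and may not hold for urea fractions, so compare your antibodies on both fractions of untreated practice cells before using the neurons.

Normalise both fractions to total protein in the matching input or soluble lane, and report insoluble to soluble ratios corrected for cell equivalents. Process control and C9orf72 lines together. C9orf72 neurons may show no shift, and your arsenite control makes that result reportable.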